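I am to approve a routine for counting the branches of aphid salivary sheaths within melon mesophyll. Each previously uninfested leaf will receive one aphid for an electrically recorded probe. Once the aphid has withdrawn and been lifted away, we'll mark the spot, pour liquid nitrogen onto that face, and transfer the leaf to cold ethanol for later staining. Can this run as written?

The usual objection would be confusion with older sheaths, but these leaves will have had no earlier visitors. What catches my eye is liquid landing directly on the site we want to examine. Anything weakly stuck there could be gone before we look. Intestinal glands in culture can wash off their dish in magnesium-free buffer, probably because their adhesion proteins need that ion, leaving less hormone to measure.

For a similar loss here, the stream needs something exposed to push on. A feeding aphid provides that: its body gets knocked away and drags the stylets out, hence the practice of hanging it underneath and pouring on the other face. Our aphid will already have left. The branches we count are gelled saliva enclosed in leaf tissue, with no insect attached to pull on them.

I'll approve the routine as written, pouring directly on the marked face.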